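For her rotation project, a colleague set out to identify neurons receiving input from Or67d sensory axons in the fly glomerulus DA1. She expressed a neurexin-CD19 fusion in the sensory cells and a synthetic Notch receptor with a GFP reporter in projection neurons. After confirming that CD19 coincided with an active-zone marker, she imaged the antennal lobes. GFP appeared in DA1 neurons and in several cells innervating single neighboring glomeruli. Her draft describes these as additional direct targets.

The neighboring cells are a reason to doubt the ligand. A uniglomerular neuron with dendrites outside DA1 is a recognizable non-partner of these axons. Neurexin fusions can label such cells even when their localization looks excellent, most likely because some ligand remains on axons and signals at ordinary contacts. Her staining cannot exclude this.

She should count those mismatched cells per lobe, using membrane-bound GFP to follow their dendrites, and make the same count in siblings without the Or67d driver. An excess over that background disqualifies the construct. Neurons spanning several glomeruli should be scored separately.

I would repeat the experiment with synaptobrevin and syndecan fusions and a receptor bearing neuroligin's intracellular domain. These are more likely to give glomerulus-specific labeling, although experience differs among labs, so she must put each through the same count at every dose she uses. She should also verify that expected DA1 neurons appear, staining for receptor if they do not.

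The claim of additional targets should come out unless electron microscopy or paired recordings support it.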